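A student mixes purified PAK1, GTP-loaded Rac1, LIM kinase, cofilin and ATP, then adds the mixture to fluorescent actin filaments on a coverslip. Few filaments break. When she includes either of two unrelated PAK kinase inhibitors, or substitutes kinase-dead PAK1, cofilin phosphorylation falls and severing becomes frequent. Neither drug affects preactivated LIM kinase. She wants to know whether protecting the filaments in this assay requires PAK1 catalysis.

Question 1: When can such agreement mislead?

In fibroblasts, drug-inhibited and kinase-dead PAK both appear to accumulate as scaffolds that overdrive PI3K. Reports are mixed, so cell experiments need their own phospho-AKT and cortactin ring checks, followed by PI3K co-inhibition.

Question 2: Could that happen here?

It could not. Her mixture is made from purified components and contains neither PI3K nor its lipid substrate.

Question 3: What should she conclude?

She should compare severing rates with vehicle and wild-type controls and accept the ordinary reading that filament protection in this mixture requires PAK1 catalysis.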